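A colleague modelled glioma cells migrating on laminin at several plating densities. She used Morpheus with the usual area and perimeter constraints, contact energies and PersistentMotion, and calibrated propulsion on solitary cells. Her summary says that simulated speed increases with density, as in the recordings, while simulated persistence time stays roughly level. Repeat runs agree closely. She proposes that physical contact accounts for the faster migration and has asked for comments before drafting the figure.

The telling detail is that speed rises while persistence does not. Although this proves nothing alone, it fits cells splitting into fragments and moving through neighbours that should block them. Area and perimeter constraints permit this, and repeat runs would reproduce it faithfully.

She should replay the densest condition with distinct cell colours, count each cell's connected components with periodic boundaries taken into account, and chart the fragmented fraction by density. Above all, she should run every density again, adding only ConnectivityConstraint, because the slope may change sign. Her solitary-cell calibration will need checking and perhaps redoing, since some moves are now refused. The vulnerable settings are poorly mapped, so she should also vary propulsion and contact energies within reason.

Losing both the fragments and the speed-up would mean that the figure showed an artefact. If intact cells still accelerate, she can remove terms in turn and compare persistence and clustering with the recordings. A match would show that contact can suffice, although excluding secreted factors would require experiments.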